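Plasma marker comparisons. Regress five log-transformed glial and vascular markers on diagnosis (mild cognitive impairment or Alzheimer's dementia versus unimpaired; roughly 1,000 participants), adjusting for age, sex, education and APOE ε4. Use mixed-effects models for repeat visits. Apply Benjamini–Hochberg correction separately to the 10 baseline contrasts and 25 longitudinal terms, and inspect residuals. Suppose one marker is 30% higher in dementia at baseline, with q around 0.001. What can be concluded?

Correcting the baseline and longitudinal tests separately could decide the fate of a borderline result, but this one is far from the threshold. Pooling all 35 tests would raise its q value at most 3.5-fold, to about 0.0035, so the grouping makes no difference here. The 30% difference corresponds to a natural-log coefficient of about 0.26 and describes levels at baseline, with rates of change addressed by the longitudinal terms. The marker is clearly elevated in Alzheimer's dementia in this cohort, with a geometric mean about 1.3 times that of unimpaired participants of the same age, sex, education and APOE ε4 status.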